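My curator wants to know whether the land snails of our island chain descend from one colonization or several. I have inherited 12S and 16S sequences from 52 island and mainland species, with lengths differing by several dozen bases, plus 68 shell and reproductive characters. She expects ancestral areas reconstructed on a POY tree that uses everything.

The colonization count depends on whether the genes can contradict the shells. With entire fragments unaligned, POY may slide nucleotides toward the shell-based tree and conceal separate origins. Equal costs would not prevent that. I will therefore align against rRNA structural templates, verify stems through compensatory substitutions, and enter the secure columns, with their gaps, as prealigned. Each uncertain region gets optimized as its own fragment, with insertions from different helices kept apart. Before reconstructing areas, I will check whether any strong clade from the genes alone has disappeared.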